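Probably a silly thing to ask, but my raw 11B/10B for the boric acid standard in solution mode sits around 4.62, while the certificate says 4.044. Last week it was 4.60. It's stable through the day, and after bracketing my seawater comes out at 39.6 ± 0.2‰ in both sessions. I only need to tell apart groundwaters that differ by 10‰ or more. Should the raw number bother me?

No, that raw number is normal. A ratio of 4.62 is about 14% above the certificate, which is ordinary mass bias for boron on a plasma instrument. The interface transmits 11B more efficiently than 10B, and the effect is large because their masses differ by 10%.

The move from 4.60 to 4.62 is about 4‰, which small changes in tuning, gas flow or cone condition can easily produce between weeks. It affects samples and standards alike, so bracketing removes it. Your seawater shows this is working, since it matches the accepted 39.6‰ in both sessions, with an uncertainty fifty times smaller than the differences you need to resolve.

For the groundwaters, the usual habits are enough:

- Match samples and standards in acid strength and roughly in boron concentration, so they behave alike.
- Check that the blank comes back down after boron-rich samples, because boron washes out slowly.
- Put a seawater through the same preparation with each batch, so it checks the chemistry too.

There's no need to tune towards 4.044. Go ahead and run your samples.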